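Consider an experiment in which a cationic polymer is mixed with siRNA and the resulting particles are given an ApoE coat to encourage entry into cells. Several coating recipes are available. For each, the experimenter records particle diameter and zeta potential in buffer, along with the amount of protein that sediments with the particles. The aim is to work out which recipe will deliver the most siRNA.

Each measurement describes particles in buffer, whereas delivery requires them to survive medium and enter cells. Normal size and charge with extra ApoE therefore cannot establish delivery. Polysorbate 80 precoating, standard for solid particles, can produce exactly those readings while abolishing polyplex uptake, possibly through disassembly in medium, though this is unproven. It follows that you should omit the surfactant, incubate formed polyplexes directly with ApoE, and judge by uptake and knockdown against uncoated controls. The polymer itself must now retain the protein, so expect little benefit with PEI and more with a hydrophobic polymer.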